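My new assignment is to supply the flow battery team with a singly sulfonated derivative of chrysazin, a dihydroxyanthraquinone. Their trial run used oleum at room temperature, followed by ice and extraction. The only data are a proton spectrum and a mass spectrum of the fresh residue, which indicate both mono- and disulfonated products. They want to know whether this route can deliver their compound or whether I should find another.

I cannot reject the route from one early measurement. Sulfonic acid groups can come off activated rings after the quench. Emodin, a close relative, goes all the way from a polysulfonated mixture to one monosulfonic acid within some three hours without heating, and no disulfonated isomer lingers. Chrysazin has one hydroxyl fewer, and I have no evidence beyond emodin. Arguments about crowding and activation will not tell me where it stops, so I have to watch it.

I will make a fresh batch, leave its residual acid and moisture in place, add an internal standard and take a timed spectrum. Then everything gets stirred in acetonitrile/hexane at ambient temperature. After one hour and again after three, I will examine each liquid phase and any precipitate. Dividing resolved integrals by their proton counts and normalizing to the total gives me mole fractions.

If the monosulfonic acid rises against the standard, I will continue until the disulfonic acid is gone or chrysazin starts returning, then purify and establish the position by two-dimensional NMR. A flat time course would send me to separation or milder conditions.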